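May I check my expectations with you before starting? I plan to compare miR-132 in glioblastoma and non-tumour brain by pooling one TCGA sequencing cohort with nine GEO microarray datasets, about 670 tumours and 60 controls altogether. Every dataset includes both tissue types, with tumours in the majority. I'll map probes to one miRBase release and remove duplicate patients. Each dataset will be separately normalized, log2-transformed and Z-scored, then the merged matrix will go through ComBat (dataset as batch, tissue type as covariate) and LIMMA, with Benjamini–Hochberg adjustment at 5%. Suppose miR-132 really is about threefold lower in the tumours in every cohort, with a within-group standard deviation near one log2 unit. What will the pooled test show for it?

A threefold reduction is about 1.6 log2 units, or 1.6 within-group standard deviations. The question is how much of that contrast survives processing.

Batch correction could remove biology if dataset and tissue type were confounded, as when tumours come from one platform and controls from another. Here every dataset contains both, so platform offsets are shared by the samples being compared. ComBat is also given tissue type as a covariate, which protects that difference while batch effects are estimated. It would have to remove most of the effect to hide it, and this design gives no reason for that. Protecting a covariate in unbalanced batches can make subsequent P values somewhat optimistic, but that matters mainly for borderline findings.

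Separate Z-scoring does not cancel perfectly either, because each dataset's mean and spread depend on its proportion of controls. Assuming scaling is per microRNA, a cohort with 8% controls has a total standard deviation of roughly 1.1, while a nearly balanced cohort has roughly 1.3. The tumour-control gap thus becomes about 1.2 to 1.5 standardised units. Differing proportions also shift the cohort baselines, but ComBat with the tissue covariate should largely realign them. These are modest distortions, and none reverses the direction.

With 670 tumours and 60 controls, the standard error is roughly 0.13 within-group standard deviations, giving an ideal t statistic near 12. Uneven allocation of controls among cohorts will reduce that, but even halving it would leave a result that comfortably survives adjustment across hundreds or thousands of microRNAs.

The pooled test should show miR-132 as significantly lower in glioblastoma, with an adjusted P value far below 0.05. LIMMA's reported logFC will be in standardised units, roughly −1.2 to −1.5, so the actual fold change should be estimated from the log2 data before Z-scoring.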